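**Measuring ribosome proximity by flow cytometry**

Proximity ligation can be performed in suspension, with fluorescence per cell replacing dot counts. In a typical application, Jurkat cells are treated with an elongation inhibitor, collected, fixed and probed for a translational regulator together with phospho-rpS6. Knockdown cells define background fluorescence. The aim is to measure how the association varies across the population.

Limit cycloheximide to 100 µg/ml for 15 minutes, including collection time. Heavier, longer dosing or emetine may seem safer during handling, but regulators can leave stalled ribosomes, dimming the signal on any detector.

From median fluorescence, compute (drug − knockdown)/(vehicle − knockdown). In a parallel aliquot, measure phosphorylated over total eIF2α, an indicator of initiation arrest. Adopt the treatment when the first ratio is close to one and the second matches vehicle. If not, scale it back or fix untreated cells. Proteins may differ, and the evidence is limited, so test each target.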